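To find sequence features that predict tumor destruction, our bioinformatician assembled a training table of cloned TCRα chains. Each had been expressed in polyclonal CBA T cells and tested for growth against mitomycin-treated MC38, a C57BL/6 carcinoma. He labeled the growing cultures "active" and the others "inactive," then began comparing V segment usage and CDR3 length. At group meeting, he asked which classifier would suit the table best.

The labels need attention before any classifier does. They record proliferation, and a T cell can destroy MC38 without multiplying measurably. Something like half of the true killers could be labeled inactive, so the model might learn only what favors growth on a weak stimulator.

We recommended retesting all chains against arrested MC38 and, in parallel, arrested C57BL/6 splenocytes, whose matching MHC can expose overlooked reactivity. A positive must significantly exceed its own unstimulated and syngeneic backgrounds, as well as untransduced and vector-only cells given the same allogeneic stimulator. Each assay gets its own Tukey-corrected ANOVA.

Anything positive on either stimulator should then spend 24 hours with untreated fluorescent tumor cells at two T cells per target. After propidium iodide staining, he should calculate dead targets over total targets. "Active" should mean significantly more MC38 death than control T cells cause, with a syngeneic tumor spared.

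That estimate of mislabeling is tentative, and comparing old and new labels will check it. Chains negative on both stimulators should remain "unknown" until tested for killing.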